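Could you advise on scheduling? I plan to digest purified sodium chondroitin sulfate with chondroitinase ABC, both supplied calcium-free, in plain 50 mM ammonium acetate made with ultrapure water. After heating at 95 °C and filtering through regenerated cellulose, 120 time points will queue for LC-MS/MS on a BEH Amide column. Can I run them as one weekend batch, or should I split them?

You might fear that digestion will continue in the queue, but your heating step ends it. A long batch does invite another question, which is whether some small ingredient outlasts the cleanup and gradually changes the hardware that all the samples share.

That can happen with digests much like yours. When they contain calcium, BEH Amide separation reportedly falls off quickly, so that isomers overlap and results can be inflated. Calcium is the probable cause, and such digests get 2.5 mM EDTA afterwards to protect the column. But that explanation requires a source of calcium, and your substrate, enzyme and buffer provide none. Nor is there a biological fluid to bring it in.

Run the single batch with the work-up you describe, without EDTA. Keep the regenerated cellulose, which avoids the polymers that polyethersulfone and polypropylene plates can release. Condition the column as usual, randomize the time points, and space your normal calibrators and controls through the weekend.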